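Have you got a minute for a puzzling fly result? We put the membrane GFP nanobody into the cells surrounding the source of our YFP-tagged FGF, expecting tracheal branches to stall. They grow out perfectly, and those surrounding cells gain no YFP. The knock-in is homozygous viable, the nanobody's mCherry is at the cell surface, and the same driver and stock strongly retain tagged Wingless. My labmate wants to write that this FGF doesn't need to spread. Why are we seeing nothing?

With no YFP captured, you haven't shown that spread was blocked, so that conclusion is premature. A nanobody trap that holds Wingless can still miss another ligand despite a compatible tag. Why is unclear, and some FGFs trap well, so also consider these causes:

1. The tag is cleaved from the active FGF, which would also leave flies viable. Branchless is proteolytically processed, so check the insertion site, blot for YFP and retag within the mature ligand if needed.

2. The FGF bypasses those cells, travelling basally or through direct contacts with tracheal cytonemes. Express the trap in the source itself, ideally a basolateral version.

3. Capture is too faint to see, or untagged FGF remains. Stain for extracellular YFP and confirm that the experimental animals are homozygous.

Try the source trap first. If it retains YFP and branches stall, the ligand was bypassing your original trap. If it misses intact ligand too, try the FGF's receptor, Breathless for Branchless, as a sink in the surrounding cells. It could signal there and won't intercept contact-only delivery. Expect partial depletion at best, so confirm that those cells gain YFP and tracheal cells receive less.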